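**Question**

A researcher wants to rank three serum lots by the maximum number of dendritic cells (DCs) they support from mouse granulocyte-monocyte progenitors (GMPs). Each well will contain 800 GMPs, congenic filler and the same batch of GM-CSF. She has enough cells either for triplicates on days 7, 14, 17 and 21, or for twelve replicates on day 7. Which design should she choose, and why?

**Model answer**

The second design stakes a claim about maximum output on one early observation. When a response builds slowly, such an observation understates it and can conceal differences, however precisely it is made. Bone scaffolds that all spare red blood cells for an hour can likewise cause very different amounts of damage over a day.

Here the slow response is DC formation. All three lots would look poor on day 7, and she might buy one on the strength of a difference unrelated to its eventual yield.

She should choose the time course. A one-week harvest suits monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived DCs, which are mainly CD32b-positive, peak after the second week, probably owing to their route through several precursors. She should maintain the wells for 21 days, replacing half the medium every three to four days, and rank the lots by their highest absolute count of donor CD11c+ MHC II-high cells.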